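A polymer physicist would naturally assume that a gently flattening film barely slides on its nonstick support. Yet long chains can slide considerably, and a fit that forbids sliding explains the quick flattening with a viscosity several times too low.

My reading on ants is similar. Their best jaw angle for biting probably shifts with body size, so correcting all bites with one curve can understate how force grows with mass. Both analyses freeze something uncertain, and the fitted number pays.

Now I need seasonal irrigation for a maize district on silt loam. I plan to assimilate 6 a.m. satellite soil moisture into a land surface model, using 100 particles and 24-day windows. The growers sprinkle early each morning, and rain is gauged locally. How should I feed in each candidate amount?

Whatever timetable I enter will be frozen, like the sliding or the jaw curve, leaving the amount to absorb its error, as viscosity does and force scaling may. The direction is particular to land models: pulses can keep soil wetter on average than equal water trickled continuously. A trickling model would then demand extra water.

Since 0.01 cm³/cm³ can move the estimate by 20% or more, a constant rate could inflate my total by half despite excellent correlation. Labs' results are mixed, so I'll first run equal water both ways and compare mean 6 a.m. moisture. Then I'll give every particle the growers' hours and check seasonal bias against a synthetic truth.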